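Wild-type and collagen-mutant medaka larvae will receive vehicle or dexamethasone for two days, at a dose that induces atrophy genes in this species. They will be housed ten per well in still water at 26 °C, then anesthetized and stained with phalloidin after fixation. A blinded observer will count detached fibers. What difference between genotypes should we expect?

Poor drug uptake need not worry you, since this dose induces atrophy genes. Notice instead that the treatment acts alone in undemanding surroundings, where an effect requiring a second influence goes unseen. An extract that amplifies a pigmentation hormone can likewise seem inert in isolated pigment cells, until they get a trace of hormone too small to act by itself.

The second influence here would be hard swimming. I suspect that both genotypes will score near zero, hiding any extra fragility in the mutant. Dexamethasone-treated zebrafish can look intact, probably through inactivity, whereas an hour awake at 39 °C reveals detachment. Medaka need their own calibration.

1. Pilot an hour of warming at the end of treatment, finding a tolerated temperature that increases swimming.
2. Look for mild detachment in treated wild types and almost none with vehicle, shortening the exposure if larvae die.
3. Run both genotypes with and without warming, checking that they swim comparably.
4. Anesthetize only afterwards, and fix promptly.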